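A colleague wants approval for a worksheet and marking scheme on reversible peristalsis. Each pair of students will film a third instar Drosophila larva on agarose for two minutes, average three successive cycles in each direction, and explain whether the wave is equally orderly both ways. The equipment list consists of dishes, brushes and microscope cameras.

Approved as written, the scheme would penalize students for missing data and might persuade them that peristalsis hardly reverses. Undisturbed larvae back up for barely a second of every two minutes at most, on average, and seldom complete three waves together. A filament of dental floss tied around the thorax induces the runs the worksheet needs. Have the technician try this on about ten class larvae, denting without cutting, and confirm three-wave bouts and recovery after untying. Then approve the worksheet with tied larvae supplied for a section on induced reversal.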